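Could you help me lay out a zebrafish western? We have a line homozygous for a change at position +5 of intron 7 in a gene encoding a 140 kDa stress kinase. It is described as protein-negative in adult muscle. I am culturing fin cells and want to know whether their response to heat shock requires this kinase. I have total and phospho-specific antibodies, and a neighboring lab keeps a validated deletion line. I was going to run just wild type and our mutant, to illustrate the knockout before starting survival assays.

Borrow the deletion line, and plan on seeing a band in your mutant fin cells both before and after heat shock. Position +5 lies outside the two nearly invariant donor bases, so some normal splicing may survive. An empty muscle lane does not establish what fin cells make, and leftover kinase could make the gene look dispensable in your survival assay.

1. Map the antibody epitopes onto the possible products. If exon 7 can be skipped in frame, multiply its codon count by 0.11 kDa. Losing 30 codons would remove about 3 kDa, which you may not resolve at 140 kDa.

2. Culture fin cells from wild-type, splice-mutant and deletion fish. This is the essential comparison, since the deletion shows what true absence looks like.

3. Prepare untreated and heat-shocked samples of each, and lyse them directly in denaturing buffer.

4. Run all six samples together on each of two membranes. Probe one for total kinase and the other for its phosphorylated form, since protein can be present without being phosphorylated. Reprobing after peroxide quenching leaves the first antibody bound, where it may obstruct the second.

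5. Read the deletion lanes first. A band missing there but present in the other two genotypes indicates residual kinase. A band shared by all three suggests cross-reactivity.

6. Using unsaturated total-protein bands, calculate the residual fraction as (mutant signal / mutant loading control) divided by (wild-type signal / wild-type loading control).

7. If protein remains, use the deletion for the survival assays. If your mutant is as blank as the deletion, it is a suitable negative control for these cells and this antibody.

Your allele may prove to be a true null. Equally, a band would not prove that the protein is full-length or active, so the mutant could still have a phenotype.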